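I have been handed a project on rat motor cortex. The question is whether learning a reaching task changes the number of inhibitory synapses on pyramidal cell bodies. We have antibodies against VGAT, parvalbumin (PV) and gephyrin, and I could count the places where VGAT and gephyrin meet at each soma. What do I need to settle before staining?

I need a synapse definition that doesn't depend on gephyrin. In mouse somatosensory cortex, roughly a fifth to a third of inhibitory synapses on pyramidal somata, PV ones included, have no detectable gephyrin, so requiring it undercounts them. Labs differ on this, and rat motor cortex needs its own check. I'll pilot array tomography in trained and untrained rats, identifying synapses by GAD, VGAT and synapsin beside GABA-A receptor α1, and scoring gephyrin afterwards. Unless nearly all are positive in both groups, well above chance overlap, gephyrin stays out of my definition.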